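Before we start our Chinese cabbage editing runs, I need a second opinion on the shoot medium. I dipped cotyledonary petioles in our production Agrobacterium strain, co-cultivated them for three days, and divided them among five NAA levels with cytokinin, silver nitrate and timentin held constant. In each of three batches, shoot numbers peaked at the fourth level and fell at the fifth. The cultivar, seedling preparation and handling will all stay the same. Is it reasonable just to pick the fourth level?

It is, and you do not need another titration. An NAA optimum becomes doubtful when it was found on uninfected cotyledons and then carried into transformation. The bacteria depress regeneration, and the tissue may then need more auxin than that recipe supplies. You dipped and co-cultivated before assigning the media, so any such shift is already included in your curve. Adding further NAA as an allowance would take you past the peak.

Work out shoots per explant for each level within each batch, and plot the averages with their spread. Since the same level wins each time and has a poorer level on either side, your range was wide enough. Make sure its shoots root normally, then write that concentration into the protocol. During the editing runs, record positive shoots per explant and note which explant produced each one, as neighbours may share an event.

Should you later want more shoots overall, 50 µM tenoxicam in the germination medium alone is worth checking against a solvent control. Today's choice does not depend on it.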